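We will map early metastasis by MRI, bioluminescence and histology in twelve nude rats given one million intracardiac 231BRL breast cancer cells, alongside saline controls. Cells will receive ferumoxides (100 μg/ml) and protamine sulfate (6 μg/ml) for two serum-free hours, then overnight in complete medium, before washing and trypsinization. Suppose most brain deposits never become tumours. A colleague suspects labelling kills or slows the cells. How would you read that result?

Most cancer cells that reach the brain are expected to fail, whether labelled or not. They arrest in capillaries, and many die before crossing the vessel wall, while others cross but never establish growth or remain dormant. Even a brain-seeking line such as 231BRL is inefficient, and nude rats retain natural killer cells and macrophages. Many early deposits yielding few tumours is therefore the ordinary pattern.

Your colleague's mechanism is possible in principle, since excess iron can cause oxidative stress and protamine is toxic at high concentrations. However, these are conventional labelling doses, the serum-free period is short, and the cells spend the night in complete medium before washing. Dextran-coated iron oxide sits in endosomes, is generally well tolerated at such loads, and dilutes with each division. To explain your result, labelling would have to disable most of the cells that would otherwise have formed tumours, which should usually be obvious as poor viability or growth in culture. A modest loss or brief lag would not turn mostly successful deposits into mostly failed ones. Saline controls cannot test this, but comparing viability and growth in labelled and unlabelled aliquots would address the concern cheaply.

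I would also be careful about what counts as a failed deposit. A dark spot reports iron, which can remain in dormant cells or macrophages, and it can fade as a colony grows. That limits what you can say about individual spots, but your bioluminescence and histology should establish whether tumours actually formed.

I would read the result as normal metastatic inefficiency, with labelling toxicity an unlikely explanation. Report that only a minority of early deposits progressed within the observation period, and use human-specific staining, a proliferation marker and Prussian blue to distinguish dormant cells from residual iron.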